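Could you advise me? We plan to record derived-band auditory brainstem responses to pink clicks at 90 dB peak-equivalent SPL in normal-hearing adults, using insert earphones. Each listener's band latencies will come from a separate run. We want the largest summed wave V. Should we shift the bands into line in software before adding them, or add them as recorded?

Lining up noise is the usual worry, but your latencies come from independent data.

You are retiming parts of a response to make them coincide. Retiming can probably backfire when it separates inputs that used to reach one receiver together. That requires a change in what the receiver gets. A loud chirp makes such a change: it probably splits the cochlear base's own high-frequency drive from the low-frequency drive spreading into it. Basal responses shrink, especially with pink spectra, leaving less benefit than with white.

Your listeners, however, hear only clicks. The shifting happens after the cochlea has responded, so it cannot weaken any band, whatever the spectrum. Take the first option. Read each band's wave-V latency from the separate run, shift the main recordings to a common latency, add them, and measure the stacked wave V as usual.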